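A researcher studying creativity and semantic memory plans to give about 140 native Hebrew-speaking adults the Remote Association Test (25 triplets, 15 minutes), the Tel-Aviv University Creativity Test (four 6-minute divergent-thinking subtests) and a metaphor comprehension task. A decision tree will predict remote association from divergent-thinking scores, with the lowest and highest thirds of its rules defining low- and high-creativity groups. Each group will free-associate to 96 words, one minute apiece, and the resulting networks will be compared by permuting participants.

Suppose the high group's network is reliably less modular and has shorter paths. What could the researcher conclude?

My first question is what separates these groups. The tree links divergent thinking to remote association, so its extremes should capture performance on two recognized aspects of creativity. Could that mostly be general intelligence? Remote association does draw on verbal ability, but divergent thinking usually correlates only modestly with intelligence, roughly 0.2 to 0.3. The groups will probably differ somewhat in intelligence. For that to explain the whole result, though, this modest difference would have to drive network structure strongly while the abilities actually selected for contributed almost nothing. I find that unlikely, although without an intelligence measure I wouldn't claim that the effect is independent of it.

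I also wonder about the number of responses. People who score well on divergent thinking will probably produce more associations in a minute, creating more overlap between cues, which could shorten paths and blur modules. Permuting participants wouldn't remove that difference. It would matter most if every shared response added an edge, and much less if the networks use normalized similarities with equal numbers of edges. Reaching further associates is also part of the phenomenon being studied. I would match network density and repeat the comparison with equal numbers of responses per cue, to see how much reflects output alone.

Taken together, I think the researcher can conclude that people scoring higher on these creativity measures have, as a group, a more interconnected and less compartmentalized free-association network for these 96 words. The groups were defined without using the association data, and permuting participants is an appropriate test. The finding supports the idea that creative people connect distant concepts more readily. It remains a group-level association, so it doesn't establish that network structure causes creativity, describe each individual's network, or separate how knowledge is stored from how it is searched.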